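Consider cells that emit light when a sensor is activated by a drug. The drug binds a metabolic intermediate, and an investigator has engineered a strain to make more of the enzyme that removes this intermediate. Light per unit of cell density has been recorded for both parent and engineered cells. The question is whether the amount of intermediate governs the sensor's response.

Let D be dose, T target abundance and Kd their dissociation constant. At low occupancy, the complex is C ≈ DT/Kd. Suppose output is

R = B + A/(1 + (K/C)^h),

where B is baseline, A is amplitude, K is the half-activating complex concentration and h is slope. Substituting for C and defining y = 100(R − B)/A gives

y = 100/(1 + (EC50/D)^h), with EC50 = K × Kd/T.

Thus T sets the midpoint, whereas a single reading confounds T with A. Overproducing an enzyme can halve A nonspecifically while growth remains normal.

It follows that you should measure whole subinhibitory curves, including zero drug, note their plateaus, normalize each separately, and compare common and distinct EC50 fits by an extra sum-of-squares F test. Raising T by deleting the enzyme should lower EC50 and may work better than depletion. Because a general disturbance might also alter K, the shift must be absent for drugs sensed through other targets.

Experimental support is mixed, so check in your system that h stays constant and complementation restores EC50.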